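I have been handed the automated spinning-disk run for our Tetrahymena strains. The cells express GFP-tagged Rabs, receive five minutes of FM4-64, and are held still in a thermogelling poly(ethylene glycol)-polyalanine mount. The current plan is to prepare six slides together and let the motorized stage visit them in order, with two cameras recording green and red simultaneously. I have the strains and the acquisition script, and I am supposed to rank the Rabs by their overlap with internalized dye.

My worry is the wait for slide six. Immobilized Tetrahymena can develop apparent multivesicular phagosomes that collect FM4-64, and more cells have them as a mount ages. Polyethylene oxide is the worse offender, but our gel needs checking too. The script would count those bodies as endosomes, so a Rab could rank last just because it was imaged last.

Above all, I need to choose cells by their red images. With green hidden, I will step through each cell and accept it only if it has few or no phagosome-sized bodies containing smaller vesicles. Ordinary food vacuoles and posterior endosome clumps can stay.

I will watch a pilot slide first, write down my cutoff, and note when affected cells become common. That sets the slide lifetime. Then I will label and mount each strain just before its turn, logging rejections and mount ages.

For accepted cells, I will threshold each channel in single planes and calculate the share of its masked intensity lying within both masks. The artifact has only been described qualitatively, so I will plot scores against mount age before trusting the ranking.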